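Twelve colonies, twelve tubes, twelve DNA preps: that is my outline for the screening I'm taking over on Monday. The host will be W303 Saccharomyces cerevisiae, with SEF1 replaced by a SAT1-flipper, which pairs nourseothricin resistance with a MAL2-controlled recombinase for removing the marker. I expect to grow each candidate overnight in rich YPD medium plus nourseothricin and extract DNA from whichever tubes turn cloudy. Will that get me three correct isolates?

I'd risk throwing the right ones away. W303 with this cassette at SEF1 grows poorly in nourseothricin broth, yet grows on nourseothricin agar, so cloudiness is a bad filter.

I'll select and patch all twelve on YPD agar with 10 or 75 µg/mL nourseothricin, using a dose that stops untransformed W303. PCR will tell me which are correct. Before depending on selective overnights, I'll compare a confirmed isolate with the parent in broth and on plates at 0, 10 and 75 µg/mL. Anything that passes PCR stays in my collection, even if its tube stays clear.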